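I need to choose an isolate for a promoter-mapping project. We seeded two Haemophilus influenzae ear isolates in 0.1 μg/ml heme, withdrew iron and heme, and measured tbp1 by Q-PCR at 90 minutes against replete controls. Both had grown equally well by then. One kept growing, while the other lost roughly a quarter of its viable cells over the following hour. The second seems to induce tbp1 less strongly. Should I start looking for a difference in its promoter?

First establish that the weaker induction is real. The second isolate's later decline, if reproducible, calls its 90-minute RNA into question. Under heme starvation, transcript yields can become too inconsistent for Q-PCR while counts are at their highest. You could spend months seeking a promoter explanation for an inadequate seed culture.

Reseed both isolates at several heme levels, including 0.1 and 2 μg/ml. The higher value is a reasonable starting point for a sensitive strain, but the evidence is limited, so test it. Wash and deplete as before, and plate half-hourly to at least 150 minutes. Require sustained viability and agreement in total RNA and tbp1 yield between independent cultures. Also confirm that tbp1, hitA and hxuC go up with depletion and down with restoration while ompP2 holds constant.

Then repeat the comparison at the lowest seed level that works for both, since different seeds would confound strain with treatment. Normalize to gyrA and calculate 2^(−ΔΔCt), taking depleted minus replete. Pursue the promoter if the difference persists.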